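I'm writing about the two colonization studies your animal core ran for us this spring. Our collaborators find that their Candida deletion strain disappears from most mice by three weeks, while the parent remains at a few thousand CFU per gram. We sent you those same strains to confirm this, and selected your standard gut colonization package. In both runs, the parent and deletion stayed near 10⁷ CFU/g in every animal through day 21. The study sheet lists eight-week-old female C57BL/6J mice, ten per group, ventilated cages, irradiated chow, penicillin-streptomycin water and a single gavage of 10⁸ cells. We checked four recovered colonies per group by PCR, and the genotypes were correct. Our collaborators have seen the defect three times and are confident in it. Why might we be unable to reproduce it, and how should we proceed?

The likeliest cause is the penicillin-streptomycin water in our standard package. It removes competing bacteria, so even an impaired strain can stay near 10⁷ CFU/g. Your collaborators' few thousand CFU/g suggests mice with an intact microbiota, and the gene may matter only under that competition. If so, our runs did not test their finding.

We suggest proceeding in this order:

1. Ask whether they use antibiotics, which is the quickest check. Also get their mouse vendor, strain, sex, diet, dose and inoculum preparation.
2. Pilot the parent on plain water across several cages. Carriage without antibiotics varies between labs, species and isolates, so our mice may clear even the parent.
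3. If most stay positive through day 21, repeat under their conditions, with parent and deletion on plain water, ten mice each across several cages, and small antibiotic groups alongside. Use mice never given antibiotics, and include a complemented strain if available. A defect seen only on plain water would confirm the explanation.
4. In both experiments, sample on days 1, 3, 7, 14 and 21, adding cecal contents at the end. Plate undiluted homogenate, aiming to detect about 100 CFU/g, so that clearance is distinguishable from low carriage. Report the fraction of mice still positive alongside the counts.
5. If the parent clears or both strains persist, suspect microbiota or diet differences, and use mice and chow from their facility.

If they do use the same antibiotics, start with their mice and chow. A 1:1 competition between marked strains is a useful fallback, because it can reveal defects that separate groups miss.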